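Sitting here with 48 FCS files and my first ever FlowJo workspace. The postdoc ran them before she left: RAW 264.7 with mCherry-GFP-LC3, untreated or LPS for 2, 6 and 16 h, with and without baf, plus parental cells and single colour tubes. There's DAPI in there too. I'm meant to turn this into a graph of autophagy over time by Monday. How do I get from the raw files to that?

You'll be plotting the mCherry/GFP ratio, which rises with autophagy because acidic lysosomes quench GFP while mCherry keeps glowing until it is degraded.

Drag the files in and put the single colour tubes and parental cells in the Compensation group. Calculate the matrix with unstained parental cells as the negative, then apply it to everything.

On an untreated sample, gate cells (FSC-A against SSC-A), singlets (FSC-A against FSC-H), live cells (DAPI negative), then mCherry positives, using parental cells to set the boundary. Don't gate on GFP, or you'll lose responders. Drag the gates onto All Samples and check each file, especially at 16 h, since LPS makes RAW cells larger and more granular.

Under Tools, choose Derive Parameters, divide compensated mCherry by compensated GFP, and copy this to all samples. Add its median and each colour's median to your final gate and export them with cell counts through the Table Editor. You want a few thousand cells per sample.

In Excel or Prism, divide each median by its matching untreated control without baf. Plot the ratio's fold change against hours, with separate lines for with and without baf, showing individual replicates. A rise that baf suppresses supports increased flux.

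Early on, mCherry can fall along with GFP and flatten the ratio. This doesn't happen in every line, so check your medians. If both fall and baf prevents it, plot each colour separately too.

Message the postdoc today for the sample key, baf timing and whether the replicates were independent experiments, since that determines your error bars.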